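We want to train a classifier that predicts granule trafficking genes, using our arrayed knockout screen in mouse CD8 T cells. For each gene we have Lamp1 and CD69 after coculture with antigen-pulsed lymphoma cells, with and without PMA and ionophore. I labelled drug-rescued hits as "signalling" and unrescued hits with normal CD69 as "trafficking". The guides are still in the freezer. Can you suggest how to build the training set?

Your trafficking class may contain adhesion genes, and the model would learn that mistake. Chemical stimulation gets around the TCR, but most secretion can still depend on integrins engaging the target. A talin knockout would receive your trafficking label, and adding centrosome imaging would not catch it.

Rename the class "unrescued target-induced degranulation defect", leaving adhesion, delivery and fusion unresolved. Then thaw the guides and sort those hits as follows.

1. Collect the missing target-free measurements. On one plate, compare untreated cells, drugs only, pulsed targets only, and the combination, recording both markers at 90 minutes. Use 10 ng/mL PMA and 1 µM A23187 initially, vary the antigen dose, and include 10 µg/mL LFA-1 blocker alongside its isotype.

2. Compute combination Lamp1 minus drugs-only Lamp1. This will do most to improve your labels. Genes that reduce just this value are provisional contact genes. Those reducing drugs-only Lamp1 are provisional secretory genes, unless the control response is too near background to judge.

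3. Score attachment using separately labelled effectors and targets at 1:1. Pellet at 100 × g, incubate, resuspend in 2% paraformaldehyde, and calculate dual-colour events over total T cell events.

4. Ask whether coating ICAM-1 onto the same beads as peptide-MHC raises degranulation above peptide-MHC alone. Flag knockouts without that gain for LFA-1 pathway involvement.

5. Test flagged genes for adhesion to ICAM-1 and pulling on DNA tension probes. Record these separately, and treat force as a tentative explanation, since its role is hard to separate from attachment.

Reports from different groups conflict, so confirm that targets add an integrin-dependent response in your controls before relabelling. Also check the lymphoma line for ICAM-1, because resistance to LFA-1 blockade can reflect the use of other integrins.

Advance hits with intact contact to transport, docking and fusion assays, and keep unresolved genes out of training.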